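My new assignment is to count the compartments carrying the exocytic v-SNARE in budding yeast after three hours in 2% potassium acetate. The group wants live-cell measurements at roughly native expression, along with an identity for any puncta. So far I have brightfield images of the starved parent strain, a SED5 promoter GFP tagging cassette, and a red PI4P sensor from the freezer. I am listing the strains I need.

Ordinarily I would tag Snc1, but at this low expression I would count almost nothing, because starvation leaves its signal diffuse. Snc2 remains bright on a few enlarged trans-Golgi structures, so my cassette goes at the start of SNC2, at its own locus.

The sensor would also mislead me, since falling Golgi PI4P releases it. I need something embedded in the membrane, and will use Drs2 with three C-terminal mCherry copies. I will score foci separately before checking colocalization. Other backgrounds may differ, so a matched Snc1 strain will be my check.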